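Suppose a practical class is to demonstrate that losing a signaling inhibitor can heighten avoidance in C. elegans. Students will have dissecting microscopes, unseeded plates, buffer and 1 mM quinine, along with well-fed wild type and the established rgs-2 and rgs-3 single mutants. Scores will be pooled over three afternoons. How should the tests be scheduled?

The usual choice is one wait off food for every strain. A shared deadline misleads when some subjects need longer than it allows. Frog oocytes given mRNA for the channel polycystin-2, for example, seem silent after the customary few days but carry current after a week. Among these worms, the corresponding case is the rgs-2; rgs-3 double mutant. It looks defective at 30 minutes and needs 45 to 60 to make the switch, so comparisons involving it call for at least an hour's time course alongside wild type.

This class, however, uses only the single mutants, and both are known to be hypersensitive to 1 mM quinine by 30 minutes. One wait will do. Test all three strains at 30 minutes off food, placing the drop ahead of a forward-moving animal and counting reversals within four seconds of contact. Collect at least 40 animals per condition.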